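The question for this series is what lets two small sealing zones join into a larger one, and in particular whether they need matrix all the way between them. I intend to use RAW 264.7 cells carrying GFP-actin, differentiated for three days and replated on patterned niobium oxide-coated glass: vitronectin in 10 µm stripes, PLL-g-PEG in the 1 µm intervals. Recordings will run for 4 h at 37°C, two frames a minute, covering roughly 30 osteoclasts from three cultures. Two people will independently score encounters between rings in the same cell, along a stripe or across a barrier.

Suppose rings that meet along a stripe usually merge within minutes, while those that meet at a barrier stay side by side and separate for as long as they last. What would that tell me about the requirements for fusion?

My first thought is whether the barrier really is a gap in the matrix. Serum proteins or secreted osteopontin could foul the PEG, and osteoclasts might damage the coating. But PLL-g-PEG binds well to niobium oxide and should resist protein over this timescale. Fouling would also make barriers easier to cross, so it could explain an occasional merger but hardly a consistent failure to merge.

Next I wonder whether the interval acts as a physical wall. These coatings differ in height by nanometres, which is tiny beside an actin structure a micron or more tall. It would take something like an etched trench or a ridge of leftover resist to make topography a serious rival, and nothing described suggests one. The cell also spans the interval, so both rings share cytoplasm and a continuous membrane.

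Could the rings at barriers simply lack the opportunity to fuse? That would matter if they vanished faster than merging occurs, or if imaging had stalled the cells. Here, though, they sit side by side throughout their lives, while rings on a stripe merge within minutes under the same illumination. Frames every 30 seconds resolve that contrast, and a merged ring would remain visible between frames. The mechanism fits too: sealing zones move by assembling new podosomes, which need integrin attachment, so a bare strip about a podosome wide or more can plausibly stop their advance.

I would therefore conclude that fusion needs a continuous adhesive path between the rings, at the micron scale. Being close together in the same cell is insufficient, and any actin links extending over the gap cannot complete the merger by themselves. The likeliest explanation is that rings join by building matrix-anchored podosomes in the intervening space. A 1 µm interruption is enough to block this, although narrower gaps might be tolerated.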